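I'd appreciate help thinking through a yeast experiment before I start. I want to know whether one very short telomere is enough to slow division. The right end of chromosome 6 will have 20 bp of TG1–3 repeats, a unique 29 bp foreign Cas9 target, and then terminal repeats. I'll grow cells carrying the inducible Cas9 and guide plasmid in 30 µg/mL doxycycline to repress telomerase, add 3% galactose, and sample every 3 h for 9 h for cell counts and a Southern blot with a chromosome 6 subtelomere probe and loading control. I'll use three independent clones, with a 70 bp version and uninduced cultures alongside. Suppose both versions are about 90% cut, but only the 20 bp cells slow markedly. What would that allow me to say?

Let's put the lengths and times side by side. Native telomeres carry roughly 300 bp of repeats and lose about 3 to 5 bp per division without telomerase. Nine hours in galactose allows perhaps three or four divisions, so we lose only 10 to 20 bp, or somewhat more with an overnight doxycycline preculture. General senescence takes dozens of divisions, so it shouldn't intrude. Meanwhile, 20 bp holds about one Rap1 molecule, whereas 70 bp holds about four and should last through the experiment.

Could Cas9 be cutting other telomeres too? To explain our result, it would have to do so mainly in the 20 bp strain. The target is foreign, and TG1–3 repeats offer it no match. Both strains also share the same guide, Cas9 and galactose exposure, so off-target damage should slow both. Similar cutting and continued growth in the 70 bp strain make this explanation very unlikely.

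What about uncut cells hiding the effect? If the remaining 10% doubled three times while the rest arrested, they would approach half the culture. That could soften the late difference and make the uncut band reappear, but it cannot create the slowing.

We could therefore say that, with telomerase repressed, shortening a single telomere to about 20 bp of repeats is sufficient to slow division within 9 h, whereas shortening it to 70 bp has little effect over that period. The likely reason is that the end is sensed as DNA damage, although establishing that, or showing that the arrest is permanent, would take further experiments.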